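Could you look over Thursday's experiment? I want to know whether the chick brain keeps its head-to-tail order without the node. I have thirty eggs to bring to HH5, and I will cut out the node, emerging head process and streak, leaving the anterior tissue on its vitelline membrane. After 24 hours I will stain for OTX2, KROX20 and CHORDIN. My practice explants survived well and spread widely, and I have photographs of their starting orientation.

Close the slot before incubating. Left open in a spreading explant, it lets the neural plate halves collide and protrude backwards, often putting OTX2 behind KROX20 through movement alone.

Clear away yolk and saline, then push the cut edges together with an eyelash knife. Using a soldering iron at about 250°C, burn small spots in the membrane closely around the entire explant. Confirm that the edges still touch and record the orientation. Expect a healed midline with OTX2 in front.

Support comes from example movies and stains, so pilot the burn distance and film a few explants.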